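Would you trust a contest in which some entrants had a head start?

Psychologists risk running one when they compare two ways of categorising barely visible items. If one way groups the items that a mask hides best, observers can probably turn failure to see into a correct answer. That judgement then appears easier for the brain.

Breeders risk another when they rank Arabidopsis by height retained after fungal infection. Quick-maturing families tend to stay taller while harbouring more fungus, so timing probably masquerades as resistance. The mechanisms differ, but both contests reward something besides the quality being judged.

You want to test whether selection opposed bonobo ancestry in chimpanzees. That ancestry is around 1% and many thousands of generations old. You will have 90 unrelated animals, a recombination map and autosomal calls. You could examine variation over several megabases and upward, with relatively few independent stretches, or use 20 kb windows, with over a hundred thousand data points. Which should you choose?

Your entrants are genomic regions, and their head start, like item visibility or early maturity, is unevenly shared. Where recombination is scarce, bonobo tracts should remain longer and be easier to call. Selection against them predicts less ancestry in exactly those places, so detection works against your hypothesis. All those small windows might convincingly suggest that bonobo DNA was welcome.

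Breeders can time uninfected controls, but you have no chimpanzees of known local ancestry, so compare methods and take the broad route. For Neanderthal DNA, callers agree only weakly over tens to hundreds of kilobases, and well above several megabases. Some callers and posterior thresholds give negative fine-scale correlations, probably through detection bias. That is grounds for suspicion in chimpanzees, without fixing their cutoff. Make maps with several callers and thresholds, plus mean posteriors, and use Haar wavelets to confirm where they agree. At those scales, check gene density and look for a positive recombination correlation in every map.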